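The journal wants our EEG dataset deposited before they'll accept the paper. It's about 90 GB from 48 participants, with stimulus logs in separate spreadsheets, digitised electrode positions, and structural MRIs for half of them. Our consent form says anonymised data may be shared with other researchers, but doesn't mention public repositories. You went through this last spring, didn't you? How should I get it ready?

I'm an AI, so that wasn't me, but I'd convert the dataset to BIDS and plan on controlled access. Your consent covers sharing with researchers, which may not extend to public release. Send the wording to your ethics committee and data protection officer now, as that's usually the slowest step, and ask the editor to confirm that restricted access is acceptable. It commonly is.

Try your institutional repository first, or EBRAINS, checking that it offers a DOI, a data use agreement, reviewer access and room for 90 GB. OpenNeuro is a good choice only if unrestricted release is approved, because it publishes under CC0. Open EEG with restricted MRIs is another option.

Work on a copy, and convert one participant with MNE-BIDS, EEGLAB or FieldTrip before scripting the rest. Keep the EEG unprocessed, preferably in BrainVision format. Turn each spreadsheet into an events.tsv file per run, with onsets and durations in seconds, and check counts and timing against the recorded triggers. Put the positions in electrodes.tsv, with units and fiducials in coordsystem.json. Document the reference, filters, event codes and who has an MRI.

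Assign fresh participant IDs, shift dates, band ages and remove identifiers from headers, filenames and spreadsheet comments. Ask whether retaining a linking key means the data still count as personal. Convert the MRIs to NIfTI, deface them with a tool such as PyDeface, and inspect all 24. Do the electrode coregistration first and save the landmarks, because defacing can remove the nasion. Strip any digitised facial points too. If the MRIs can't be cleared, ask whether the journal will accept EEG and electrode positions alone, which others can use with a template head.

Finally, run the BIDS validator, add a README and your analysis code, and reproduce one main result from the converted files. Allow a week or two, upload with checksums, and reserve the DOI early so that your data availability statement can go back to the editor meanwhile.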